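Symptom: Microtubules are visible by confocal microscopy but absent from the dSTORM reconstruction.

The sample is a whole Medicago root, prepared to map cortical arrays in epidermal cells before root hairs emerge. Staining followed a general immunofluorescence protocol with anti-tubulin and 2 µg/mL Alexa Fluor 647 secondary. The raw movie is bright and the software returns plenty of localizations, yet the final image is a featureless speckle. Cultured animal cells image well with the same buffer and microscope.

Stain new roots with far less secondary, starting at 0.04 µg/mL. Plant walls limit TIRF, and the deeper illumination you need excites dye outside the focal plane along with autofluorescence. Heavily coated bundles also carry several emitting dyes at once. The fitter therefore receives merged spots on a noisy background, even when confocal staining looks excellent.

1. Fix the roots, digest their walls lightly, and quench autofluorescence for 20 minutes in 1 mg/mL sodium borohydride.

2. Use about 1 µg/mL primary throughout, since the secondary has the larger effect on precision.

3. Apply Alexa Fluor 647 F(ab')2 at 0.04 µg/mL (1:50,000 from 2 mg/mL) for three hours at 37°C. Include 0.02, 0.1 and 0.4 µg/mL if roots are available. Wash and postfix.

4. Add beads to track drift and set the beam just below the critical angle. Acquire 20,000-30,000 frames near 20 Hz, with blinks spanning two to three frames.

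5. Calculate each condition's precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the standard deviation of the point spread function, a is pixel size, N is photons per blink, and b is background noise in photons per pixel. Retain the last term, which can dominate in tissue.

6. Adopt the dose with the smallest σ that preserves continuous filaments. If haze persists, dilute further. If blinks are isolated but filaments have gaps, suspect too little label or damaged structure.

To confirm the fix, align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both can approach 40 nm, and individual microtubules should measure 50-60 nm across.

The starting dose rests on limited Arabidopsis evidence, and experience elsewhere is mixed. Establish it for Medicago with the dilution series, and repeat that whenever the conjugate changes.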